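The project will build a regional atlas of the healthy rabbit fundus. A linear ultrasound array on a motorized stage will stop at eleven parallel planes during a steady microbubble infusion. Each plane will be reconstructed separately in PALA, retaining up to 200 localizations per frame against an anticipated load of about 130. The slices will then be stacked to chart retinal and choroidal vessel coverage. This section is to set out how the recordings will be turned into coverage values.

Processing will be checked before any slices are stacked. Each stage position produces a two-dimensional rabbit eye recording, and in such data PALA capped at 200 can lose the entire retinal layer. An anticipated load below the cap gives no protection. Agreement between neighboring slices is also insufficient, since all share the same setting.

Raw frames will be retained for every plane. Each recording will be reconstructed a second time with the cap removed and nothing else altered, and detections per frame will be logged for both runs.

The analyst will then compare the retinal band with avascular vitreous in the same slice. Where coherent vessels rise above that background only after uncapping, the gap will be attributed to the cap. Where none appear, filters, plane placement and sensitivity will be examined before the region is recorded as lacking perfused vessels.

The uncapped images will serve only this diagnostic purpose, because their false localizations prevent reliable quantification.

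For measurement, data will be acquired at 15.625 MHz and 1,000 frames per second, where the following pipeline separates the two beds with low background. Frames within each plane will be registered by phase correlation. Singular value decomposition filtering with an adaptive cutoff over 800 frames will be followed by a 50 Hz high-pass filter. The standard deviation of vitreous intensity will be subtracted from the whole dataset, and the signal will be split by flow direction. Bubbles will be localized with a 3 × 3 pixel Gaussian kernel and linked by Kuhn-Munkres assignment. Only tracks lasting at least 10 consecutive frames will be retained. Since the improvement belongs to these steps together, none will be substituted.

Coverage will be calculated as vessel pixels divided by total pixels in each layer, and only slices processed through this full pipeline will enter the atlas.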